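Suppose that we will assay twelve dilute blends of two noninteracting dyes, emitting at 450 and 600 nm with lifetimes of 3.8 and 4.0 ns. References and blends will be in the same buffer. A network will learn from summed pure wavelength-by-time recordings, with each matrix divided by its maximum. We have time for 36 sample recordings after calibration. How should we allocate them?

The familiar worry, that solvent changes brightness and lifetime, is answered by the common buffer.

Less obviously, a model built from artificial sums can pass artificial tests while sharing their flaws, and replicates would merely repeat its bias. That becomes serious when spectra nearly coincide: the network probably leans on differences so slight that real mixtures fail to reproduce them, overlooking more dependable lifetimes.

These dyes, however, emit 150 nm apart, and their lifetimes are almost equal. A small spectral departure cannot make blue emission resemble orange. The spectrum is the dependable signal, and one scale factor per matrix rightly preserves it.

Keep the planned scaling and use the recordings for ordinary replication. Prepare each blend independently three times, record all 36 in random order, and report each mean with its spread.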